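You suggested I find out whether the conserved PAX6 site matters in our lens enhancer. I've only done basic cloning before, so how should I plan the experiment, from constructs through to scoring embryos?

Compare the normal enhancer with a copy in which only the PAX6 site is mutated, each driving GFP, and ask whether lens expression drops. Use whichever species your enhancer already works in. I'll assume zebrafish, where you should allow two to three months.

- Build four constructs in a Tol2 vector with a minimal promoter: wild type, mutant, no enhancer, and a deletion of the site with its surroundings (truncate past it if it is near an end). Choose a backbone with an independent marker, such as red heart or muscle fluorescence, to identify successfully injected embryos. Avoid the common lens markers, which would mask your result.
- Design the mutation using the PAX6 matrix in JASPAR. The site is long and tolerates single changes, so substitute four to six of the most important bases, keep the spacing, and rescan for accidentally created sites. A second, different mutant makes the result more convincing.
- Order the mutants as synthetic fragments, clone them as usual, and sequence the finished plasmids.
- Inject about 1 nl containing 25 pg plasmid and 25 pg transposase mRNA at the one-cell stage. Practise with the wild type until lens GFP is reliable, then inject about 100 embryos per construct from the same clutch, on three separate days.
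- Raise them at 28.5°C and score at about 30 and 48 hours. Have someone code the dishes, select normal, marker-positive embryos before looking at GFP, and grade each as strong, weak or absent at fixed exposure. Aim for 30 to 50 per construct per day, and treat each day as one replicate.

Expect patchy expression, because injected embryos are mosaic. Keep uninjected siblings too, as reflections from the lens can resemble faint signal.

A consistent loss with both mutants and the deletion supports the site being needed for reporter activity, while showing that PAX6 binds it takes a gel shift or ChIP. If the mutants are silent but the deletion works, the damaged region may be disabling the rest, or the deletion may have removed both a real activator and a repressor. Before dismissing PAX6, look for rescue by inverting 50 to 80 bp around the site (suggesting local disruption) or mutating neighbouring sites (suggesting a repressor), each with and without your mutation.

If nothing changes, look for a second PAX6 site or a neighbouring SOX site and mutate them together. For subtle differences, raise three stable lines per construct. If your lab uses chick, electroporating head ectoderm gives the same comparison in about a day.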